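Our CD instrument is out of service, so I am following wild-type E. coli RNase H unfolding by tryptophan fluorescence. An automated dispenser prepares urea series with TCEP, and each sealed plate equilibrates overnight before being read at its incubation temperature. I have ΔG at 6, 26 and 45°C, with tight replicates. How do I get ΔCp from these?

Most people would solve the Gibbs-Helmholtz equation through those three values, but its guaranteed perfect fit hides a problem. This protein's apparent stability reaches a plateau below about 15°C, a cysteine-dependent effect that TCEP and overnight incubation leave intact. Your fluorescence analysis makes the same two-state assumption as CD, so expect the 6°C plate to drag ΔCp down.

Add replicate plates at 15, 20 and 35°C. Fit from 15°C up, and compare 6°C with the prediction. If it is high beyond both uncertainties, report it separately and quote the restricted fit.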